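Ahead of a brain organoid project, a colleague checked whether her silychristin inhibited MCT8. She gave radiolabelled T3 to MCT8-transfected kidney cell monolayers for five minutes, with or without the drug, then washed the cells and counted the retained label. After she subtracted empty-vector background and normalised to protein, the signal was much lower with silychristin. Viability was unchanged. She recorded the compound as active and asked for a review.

Her reading is correct. Expecting a lower signal becomes a problem when the signal is T3-responsive gene expression in brain organoids after weeks of silychristin plus T3, because those transcripts can rise despite inhibition. Here she counted hormone entering monolayers over five minutes, which measures transport directly and involves no transcriptional response. The empty-vector subtraction isolates the contribution of MCT8. She should report percentage inhibition as 100 × (1 − corrected uptake with drug / corrected uptake with vehicle), give the variation between independent repeats, and proceed with this stock.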